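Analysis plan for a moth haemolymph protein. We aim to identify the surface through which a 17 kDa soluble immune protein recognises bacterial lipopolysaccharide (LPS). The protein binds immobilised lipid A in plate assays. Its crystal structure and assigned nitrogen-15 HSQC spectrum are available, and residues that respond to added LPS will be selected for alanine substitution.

**Ligand.** The titrant will be smooth LPS, purified of protein, nucleic acid and capsule. Although rough LPS contains the recognised lipid, its poor solubility risks a false negative that detergent may not cure. We include the O-antigen to improve dispersal.

**Dosing.** Additions will begin at 0.1 mg/mL in matched, detergent-free buffer. Each peak's intensity will be divided by its LPS-free value before we proceed. Stable ratios will permit increases to 0.8 mg/mL, or towards 2 mg/mL if movement is slight. Domain-wide fading, possible by 0.2–0.5 mg/mL, will be reported as probable micelle binding and will not be used to select residues.

**Analysis.** We will compute √(ΔδH² + (0.14ΔδN)²), flag values exceeding twice the standard deviation of all shifts, and tabulate missing peaks separately. Candidates must cluster on the structure. We anticipate small, unsaturated changes and will not estimate Kd from total LPS.

**Uncertainty.** Support for these conditions comes from a single bacterial transport system, so we will check them on one aliquot before committing the remaining protein.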